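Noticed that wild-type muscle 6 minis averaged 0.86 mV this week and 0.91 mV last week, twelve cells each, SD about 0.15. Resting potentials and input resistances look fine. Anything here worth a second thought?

No, that's ordinary sampling variation. With twelve cells each and an SD of 0.15 mV, the standard error of the difference is about 0.06 mV, so you'd see a gap of 0.05 mV or more roughly four times in ten with nothing changed. Both means are normal for muscle 6.

Carry on recording, and keep comparing your experimental genotypes with controls from the same days.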